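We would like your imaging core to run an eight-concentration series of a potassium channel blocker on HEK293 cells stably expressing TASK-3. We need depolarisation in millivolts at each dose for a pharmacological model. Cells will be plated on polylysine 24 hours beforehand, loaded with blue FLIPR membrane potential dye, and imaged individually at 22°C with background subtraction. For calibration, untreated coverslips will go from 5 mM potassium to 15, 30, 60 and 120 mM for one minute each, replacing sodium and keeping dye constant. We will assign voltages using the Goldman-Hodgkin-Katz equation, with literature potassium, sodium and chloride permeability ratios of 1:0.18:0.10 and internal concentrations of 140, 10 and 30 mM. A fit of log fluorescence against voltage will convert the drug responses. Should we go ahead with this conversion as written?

The conversion is only as good as the voltages we assign to the standards, though the optics deserve a look first. Dye concentration is constant, background is subtracted, and replacing sodium preserves osmolarity. This dye responds within seconds, so one minute should be adequate with good solution exchange.

What about the permeability ratios? Assuming about 140 mM sodium and 150 mM chloride outside, our resting voltage would be 58.5 × log10[(5 + 25.2 + 3) / (140 + 1.8 + 15)], or about −39 mV. That is plausible for ordinary HEK293 cells. Ours, however, express a potassium leak channel that should pull them towards the potassium equilibrium potential, 58.5 × log10(5 / 140), or about −85 mV.

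Could that just be an offset that cancels when we report depolarisation? At 120 mM potassium, the proposed ratios give 58.5 × log10[(120 + 4.5 + 3) / (140 + 1.8 + 15)], or about −5 mV, while a potassium-selective membrane gives 58.5 × log10(120 / 140), or about −4 mV. We would be assigning a span of 39 − 5 = 34 mV to one that could approach 85 − 4 = 81 mV. The error is therefore in the slope, and the fit could still look smooth.

The blocker will change the permeabilities too, but that does not invalidate a correct fluorescence-to-voltage curve from untreated cells. Simply substituting the Nernst equation is not safe either, since we do not know how completely TASK-3 dominates.

We should not use the conversion as written. We should measure voltage by perforated-patch current clamp in this line, in the five calibration solutions at 22°C with dye present, and fit fluorescence against those values. As one precaution, we should test the highest blocker dose in 120 mM potassium, where voltage should barely move, to expose optical interference.

We expect a resting potential around −70 to −80 mV and are fairly confident that the borrowed ratios would substantially understate depolarisation, although only the recordings can establish by how much.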